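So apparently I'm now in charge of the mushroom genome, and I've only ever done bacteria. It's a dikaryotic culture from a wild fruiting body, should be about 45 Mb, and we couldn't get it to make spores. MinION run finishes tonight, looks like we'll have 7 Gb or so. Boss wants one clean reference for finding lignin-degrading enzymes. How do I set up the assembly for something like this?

I would assemble both haplotypes, then choose one as the reference. A dikaryon carries two different nuclei, so a bacterial-style assembly often contains duplicate regions that masquerade as extra enzyme genes. Your 7 Gb is about 155x, or 78x per nucleus, which is plenty.

1. Basecall with Dorado's super-accuracy model and keep the raw files. Filter to about Q10 and 5 kb, relaxing the length cutoff if less than 4 Gb remains.

2. With R10.4.1 reads, run a current hifiasm with --ont on the FASTQ. It produces a primary assembly and two partially phased haplotypes. For older R9 reads, use Flye with --nano-hq, --genome-size 45m and --asm-coverage 50, then polish with Medaka.

3. Expect each haplotype to be near 45 Mb, and take the more complete, contiguous one. If it, or the Flye assembly, is substantially oversized with many duplicated BUSCOs, run purge_dups. Inspect what it removes, because real tandem enzyme copies can be lost.

4. Run BUSCO with agaricomycetes_odb10, aiming for over 95% complete and only a few percent duplicated. Use GC content, depth and taxonomic matches to separate bacterial and mitochondrial contigs.

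5. Soft-mask repeats with RepeatModeler and RepeatMasker, then annotate with BRAKER3 or funannotate. Prokka and Bakta won't handle the introns. RNA-seq helps considerably, ideally including a culture grown on wood.

6. Search the proteins with dbCAN and InterProScan, especially for AA1 laccases, AA2 peroxidases and the supporting AA3 and AA5 oxidases. Check candidates by hand for frameshifts and merged neighbours, and search the other haplotype for genes absent from your reference.

If one purge leaves duplicates or short contigs, align the reads to the unpurged assembly, discard those assigned to haplotigs (the redundant allelic contigs), and reassemble with Flye, which can mend breaks between divergent alleles. Repeat until no haplotigs remain, resetting purge cutoffs as depth falls. Polish the round that best balances contiguity and BUSCO duplication, not necessarily the last. Gains are uncertain in fungi, so check completeness and enzyme genes against your draft.

If the haplotypes still won't separate cleanly, you can recover a monokaryon without spores by making and regenerating protoplasts. In species that form clamp connections, screen for colonies lacking them, then sequence one. That takes weeks, though, and your present data will probably be enough for finding enzymes.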